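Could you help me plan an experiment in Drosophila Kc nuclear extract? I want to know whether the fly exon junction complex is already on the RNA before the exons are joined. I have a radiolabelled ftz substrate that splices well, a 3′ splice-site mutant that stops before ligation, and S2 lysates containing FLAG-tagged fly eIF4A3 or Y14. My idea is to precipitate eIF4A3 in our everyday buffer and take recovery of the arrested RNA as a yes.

That band would leave your question open, because eIF4A3 can accompany an arrested spliceosome without having clamped onto its RNA. Ask whether the band survives 1% Empigen BB. This detergent strips away the loose association but spares eIF4A3 locked onto RNA by MAGOH–Y14. You need no crosslinking, even with Y14, whose hold on the RNA runs through eIF4A3.

First, make versions of both substrates with exon 1 cut to about 15 nucleotides. They have no room for a complex 20–24 nucleotides upstream of the junction. Confirm that they still enter splicing, and include an intronless RNA.

Next, splice each RNA for about two hours at your usual temperature with eIF4A3, Y14 or tag-only lysate. The lysate must go in at the beginning, as these subunits hardly exchange later.

Divide each reaction equally. Bind and wash one portion in 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate. Give the other the same buffer plus 1% Empigen, from binding through the last wash.

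After proteinase K treatment and extraction, run the RNA alongside about 12% of one portion's input. For each species, subtract the tag-only signal, divide by the input signal and multiply by the fraction loaded, here 0.12. Compare recovery between buffers.

Your answer is yes if both baits retain the full-exon arrested RNA in Empigen. Its shortened counterpart should come down only with eIF4A3 and only in mild buffer, while shortened spliced RNA and intronless RNA should give background. Survival tells you that the assembly is stable, though not which protein contacts RNA.

Support for this approach is qualitative and limited to wild-type baits and one substrate family in human extracts. Check that both fly baits retain normal spliced ftz in Empigen before you interpret a missing band.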